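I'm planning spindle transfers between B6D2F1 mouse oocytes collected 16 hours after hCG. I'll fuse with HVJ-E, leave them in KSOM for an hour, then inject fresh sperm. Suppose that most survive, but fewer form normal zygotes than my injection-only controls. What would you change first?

I'd look at what the eggs experience before their test, because routine handling can itself produce the failure you score. Certain yeast mutants die in the saline used to dilute them for counting, probably from osmotic shock, making the culture seem less viable than it was. Your aspiration and fusion could likewise make competent eggs look infertile, although without killing them.

Transfer can activate oocytes even with HVJ-E, so your recovery hour may let meiosis resume without sperm. I'd reverse the order. Inject the intact recipient, put it straight into 2.5 µM cytochalasin B for 5–10 minutes, swap spindles, fuse immediately and wash well. Fertilization can then approach control levels. Since other labs' results vary, run both orders side by side on equally aged eggs, and stain some transfer-first eggs for anaphase before injection.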